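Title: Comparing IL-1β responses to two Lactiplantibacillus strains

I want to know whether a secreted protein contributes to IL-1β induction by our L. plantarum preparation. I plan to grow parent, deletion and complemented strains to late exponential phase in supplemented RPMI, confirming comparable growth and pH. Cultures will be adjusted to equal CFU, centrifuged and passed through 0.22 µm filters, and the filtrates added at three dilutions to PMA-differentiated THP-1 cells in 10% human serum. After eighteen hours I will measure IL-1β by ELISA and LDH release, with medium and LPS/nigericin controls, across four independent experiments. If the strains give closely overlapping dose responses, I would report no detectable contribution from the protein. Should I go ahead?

Overlapping curves would be informative only if the cells had room to respond and the filtrates really differed in this protein, so I want to examine both conditions.

IL-1β release requires precursor synthesis and processing, and a cell-free lactobacillus filtrate may drive these weakly. However, PMA-differentiated THP-1 cells are partly primed and can release IL-1β in response to bacterial lipoproteins. The medium control will show whether the parent induces anything to compare, while the dilutions and LPS/nigericin should expose saturation or unresponsive cells. Growth in RPMI avoids the stimulatory ingredients of MRS broth, matched growth and pH make unequal acid exposure unlikely, and LDH covers toxicity. Human serum could mask some ligands, but it also supplies cofactors for their recognition and is a reasonable condition shared by all strains.

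Delivery is less secure. A secreted protein may be scarce in RPMI, remain associated with the cell wall and leave with the pellet, or adsorb to the filter. Adsorption matters especially in a low-protein medium, where little else competes for the membrane, and serum encountered afterward cannot reverse the loss. All three filtrates would then effectively be deletion filtrates, yet shed lipoproteins and lipoteichoic acid could still produce convincing, overlapping dose responses. Complementation would not reveal this because its product passes through the same steps, and LPS/nigericin tests only the responding cells. Nothing in the plan shows that the protein reaches them.

I would go ahead with one precaution: measure the protein before and after filtration, by immunoblot or targeted mass spectrometry, confirming that it survives in the parent and complemented filtrates and is absent from the deletion. Substantial loss would call for a lower-binding membrane before the main experiments. I cannot say that loss is likely, but I am fairly sure it would otherwise pass unnoticed as a negative result. With delivery confirmed and the parent above background, I would report no detectable contribution under these conditions.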